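Dear student,

Yeast cells held in meiotic arrest for two days can assemble chromosome-pairing structures that they would normally barely make. Some mutants short of DNA breaks recover this way, probably because breaks keep accumulating, while others hardly benefit. Anyone scoring them after the wait gets a distorted ranking.

T cell receptors can fool us too. After four hours of stimulation, cells with a sensitive receptor carry more of the activation marker CD69 than cells with a weak one. By morning the marker has levelled off, the laggards have caught up, and they look alike.

In both cases, biology carries on while we wait and wipes out a real difference. That brings me to your proposal.

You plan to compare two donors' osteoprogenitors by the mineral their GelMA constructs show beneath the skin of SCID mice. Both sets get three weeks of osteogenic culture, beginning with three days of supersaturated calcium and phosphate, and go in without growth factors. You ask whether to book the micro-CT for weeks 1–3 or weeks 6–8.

The later booking leaves six weeks unobserved, enough for an initial gap to close. Your donors stand where the mutants and receptors did, and mineral is your marker. There is one difference: those readings converge because the weak catch up, whereas yours could converge because both fall towards zero. You might then call the donors equally poor.

No analogy could predict that fall. We know from limited experience that, without an osteoinductive factor, these gels show mineral in weeks 1–3 and can resorb it after about week 5. Why is unsettled.

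Take the early booking and collect explants by week 3. Since donors may differ in timing, first scan a few implants from each weekly through week 5, with a fixed threshold and a hydroxyapatite phantom. If you later need implants that endure, add BMP-2 at implantation.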